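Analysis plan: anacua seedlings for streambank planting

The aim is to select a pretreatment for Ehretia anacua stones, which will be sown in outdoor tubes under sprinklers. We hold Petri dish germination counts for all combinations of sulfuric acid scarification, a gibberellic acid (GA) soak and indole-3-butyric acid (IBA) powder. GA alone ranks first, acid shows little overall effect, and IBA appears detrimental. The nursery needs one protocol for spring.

Selection will rest on emergence in irrigated production tubes, because dish rankings can reverse in draining soil. GA alone may fail there, possibly by leaching away before it penetrates an intact stone. No component will be eliminated beforehand. We will sow about 70 stones each for no treatment, each single treatment, acid plus GA, and all three together. After at least two months, we will compare live seedlings per stone sown by binomial regression, counting each stone once and adding the dish data with a treatment-by-setting interaction. Evidence for reversal is limited to another species, so the tubes will decide.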